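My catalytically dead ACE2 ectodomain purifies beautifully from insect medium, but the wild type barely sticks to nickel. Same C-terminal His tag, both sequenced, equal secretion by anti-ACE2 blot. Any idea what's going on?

The wild type is very likely removing its own tag during culture, so inhibitors added at harvest come too late. ACE2 is a carboxypeptidase, and losing even a few C-terminal histidines would weaken nickel binding without visibly changing the band. The dead mutant couldn't do this.

Blot both supernatants side by side with anti-His. A weak wild-type signal despite equal anti-ACE2 points to tag loss, and rescue by expressing with about 10 µM MLN-4760 would implicate ACE2's own activity. If the His signals match, exchange both into binding buffer and retest on fresh resin, since insect medium can strip nickel.

If you need activity, try moving the tag to the N-terminus, just after the signal peptide, or use a C-terminal Fc or the monomeric catalytic domain (residues 19 to 615). To keep this construct, add 1 mM EDTA at infection and use EDTA-resistant resin, expecting only 1 mg/L or less. Dilute out the EDTA and assay with 10 µM zinc chloride. Your current batch should still be recoverable by dialysis, anion exchange at pH 8 and gel filtration.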